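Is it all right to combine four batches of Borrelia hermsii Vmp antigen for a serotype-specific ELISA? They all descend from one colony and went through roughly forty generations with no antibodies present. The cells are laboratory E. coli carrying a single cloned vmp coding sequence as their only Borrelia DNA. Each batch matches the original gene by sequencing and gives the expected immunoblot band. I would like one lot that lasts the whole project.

Yes, combine them. Serotype mixtures arise when B. hermsii itself multiplies, because it spontaneously copies silent vmp genes into its expression locus. That happens even without antibodies, which is why cultures from SCID mice need early harvesting and individual typing. Your E. coli holds just one vmp sequence and has no silent copies to switch to, so forty generations carry no such risk. The sequencing and immunoblots you have are the usual checks. Pool the batches, measure the protein concentration and titrate the coating amount as you normally would.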